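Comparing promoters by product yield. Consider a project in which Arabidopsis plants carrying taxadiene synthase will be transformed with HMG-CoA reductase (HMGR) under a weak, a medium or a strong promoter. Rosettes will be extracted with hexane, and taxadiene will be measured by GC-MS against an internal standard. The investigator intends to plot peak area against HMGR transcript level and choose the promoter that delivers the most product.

A chromatographic peak records everything that leaves the column at that moment, and an ion trace sums every compound yielding that ion. Extra HMGR can make a plant accumulate a compound of its own that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107. If that happened here, area could climb with promoter strength while taxadiene stayed constant, and neither replicates nor the internal standard would reveal it. Arabidopsis is not known to behave this way, but the possibility calls for a control.

Introduce each HMGR construct into plants lacking the synthase. Record full scans over m/z 30–300 for these plants, the synthase parent and the combined lines. Examine spectra across the whole peak, particularly for additional ions at 218, 203, 175 and 147.

When the HMGR-only plants lack a lookalike and the combined spectra match taxadiene throughout, integrate normally. Otherwise, first try another temperature program or column on mixed parent and HMGR-only extracts. Leave unresolved yields undetermined, and choose the promoter from peaks shown to be taxadiene alone.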